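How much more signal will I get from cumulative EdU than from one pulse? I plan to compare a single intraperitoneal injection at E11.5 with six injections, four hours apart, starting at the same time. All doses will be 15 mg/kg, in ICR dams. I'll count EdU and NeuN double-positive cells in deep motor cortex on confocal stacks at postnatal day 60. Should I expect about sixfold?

The usual objection is that labeled glia will inflate the count, but requiring NeuN excludes them.

What your arithmetic leaves out is that multiplying the exposures also multiplies the demands on the animal. A gain in signal is only useful if the subject lasts until it is read, and tolerance can give out while there is still signal to be gained.

In your experiment, the six-dose arm will probably supply no ratio at all, since hardly any of its pups will get past delivery and early nursing. A roughly sixfold gain is attainable at E10.5–E11.5, where about 60% survive that treatment. Starting a day later is far less forgiving. Nobody knows why, and drug toxicity hasn't been disentangled from handling stress.

For animals that must grow up, choose a survivable interval and then find out how much it labels. Inject four times, six hours apart, keeping each dose at 15 mg/kg. Watch the first litters for stillbirths and abandonment, and compare some pups with your single-pulse controls at birth. At that age, expect about five times the density of labeled subplate neurons that a single pulse at E12.5 gives; the gain over your E11.5 pulse may differ, so measure it at birth and again in littermates at day 60.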